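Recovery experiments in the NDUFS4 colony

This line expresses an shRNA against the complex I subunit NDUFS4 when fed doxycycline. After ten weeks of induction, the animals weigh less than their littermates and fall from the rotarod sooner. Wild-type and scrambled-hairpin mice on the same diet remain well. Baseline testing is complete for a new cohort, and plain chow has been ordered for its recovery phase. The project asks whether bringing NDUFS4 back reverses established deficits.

Keep the main groups on doxycycline and supply NDUFS4 from a transgene. Plain chow would both release the knockdown and remove an inhibitor of mitochondrial translation that deficient mice may tolerate poorly. Healthy controls do not share that weakness, so even a strong genotype × withdrawal interaction cannot assign recovery to the protein.

1. **Make the cDNA resistant to the shRNA.** Synonymous changes let it escape silencing. Choose an AAV that reaches the affected cells.
2. **Titrate the vector in a pilot.** Seek near-normal protein in target tissues and measure the heart too, because systemic delivery can cause dangerous cardiac overexpression.
3. **Randomize symptomatic mice to restoring or empty vector, leaving doxycycline unchanged.** Balance the groups for performance. This is the decisive comparison, because drug exposure is the same in both.
4. **Run four supporting groups.** Withdrawal shows whether the induced syndrome is reversible. Medicated mice without knockdown show general drug effects. Uninduced transgenics provide the line's baseline, and healthy mice given vector reveal its toxicity.
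5. **Record weight and rotarod latency for about twelve weeks.** Expression and recovery both take time.
6. **Collect tissue at baseline, in early recovery and at the endpoint.** Measure NDUFS4 in nervous tissue, heart and muscle, together with complex I activity and neuron counts. Protein can return slowly and unevenly after withdrawal, so one organ cannot stand for the rest.
7. **Read the vector comparison first.** Benefit during continued dosing supports protein rescue. Benefit only on plain chow, especially ahead of protein return, suggests a drug contribution. Before calling a rescue negative, examine delivery, overexpression and prior neuron loss, since each can prevent recovery.
8. **Verify drug sensitivity locally.** The concern rests on sparse evidence from another model, and results differ among laboratories. Compare medicated and plain chow in mice whose NDUFS4 deficiency does not depend on doxycycline.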